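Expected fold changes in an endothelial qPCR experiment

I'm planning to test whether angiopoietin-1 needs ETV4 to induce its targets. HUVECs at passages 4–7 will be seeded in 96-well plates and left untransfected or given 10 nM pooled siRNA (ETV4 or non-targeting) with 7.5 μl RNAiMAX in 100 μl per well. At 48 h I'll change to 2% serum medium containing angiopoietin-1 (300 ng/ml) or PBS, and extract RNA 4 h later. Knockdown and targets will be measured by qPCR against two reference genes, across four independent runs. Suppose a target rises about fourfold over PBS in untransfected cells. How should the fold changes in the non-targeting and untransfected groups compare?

RNAiMAX delivers siRNA using cationic lipids that disturb cell membranes, so toxicity rises with dose, and HUVECs are sensitive to it. A 96-well transfection normally uses roughly 0.1–0.3 μl per 100 μl. Your 7.5 μl is at least 25 times that, and is an amount suited to a six-well plate.

At a normal dose, I would expect non-targeting cells to retain most of the fourfold induction. After 48 hours at this dose, many or most will probably be dead or detached, and the survivors badly stressed. Expect their induction to fall well below fourfold, possibly to about onefold, or to be unmeasurable because too little RNA remains. Reference genes cannot correct for that. The ETV4 wells will suffer the same damage, so lost induction there would not show that ETV4 is required.

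Titrate RNAiMAX over about 0.1–0.3 μl per well with 10 nM siRNA, checking viability and knockdown. Once non-targeting cells respond about as well as untransfected cells, compare ETV4 knockdown against that control.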